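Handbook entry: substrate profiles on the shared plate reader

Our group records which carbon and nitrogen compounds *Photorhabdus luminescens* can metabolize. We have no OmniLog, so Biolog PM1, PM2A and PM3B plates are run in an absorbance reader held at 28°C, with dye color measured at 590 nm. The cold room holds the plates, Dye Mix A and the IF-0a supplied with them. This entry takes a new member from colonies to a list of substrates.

Changing the reader does not change what happens in the wells. IF-0a is reported to inhibit *Photorhabdus* growth and respiration, so the kit instructions can make usable substrates look negative.

1. Replace IF-0a with sterile, ammonium-free M9 salts. This step matters most, since extra nutrients do not remove an inhibitory fluid. Use 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8, with 1× Dye Mix A.
2. For PM1 and PM2A, include 0.05% w/v Casamino Acids, because the strains examined cannot use inorganic nitrogen. Higher levels supply more carbon and can darken the background.
3. For PM3B, include 20 mM D-mannose and no Casamino Acids, so that each well provides the only nitrogen. Vitamins are unnecessary in either mix at 28°C.
4. Check each new strain, because the evidence is narrow and the size of the inhibition is unreported. Run M9 beside IF-0a with equal dye and cell density, giving both mannose and Casamino Acids. Paler IF-0a wells point to the fluid.
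5. Titrate Casamino Acids to the lowest level that gives strong color with mannose and little without it. Check the nitrogen mix with glutamine against no nitrogen, since ammonium is an unsuitable positive control.
6. Swab 48-hour LB agar colonies into the matching mix to 85% transmittance. Bring 0.12 mL to 12 mL with that mix for each plate. This hundredfold dilution is workable, though not known to be optimal.
7. Load 100 µL per well and read at 28°C every 15 minutes for 48 hours. Run each plate type three times to expose inconsistent wells.
8. Accept a substrate only if its replicate curves consistently rise above the plate's negative control. Record it as respired, because color does not prove growth.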